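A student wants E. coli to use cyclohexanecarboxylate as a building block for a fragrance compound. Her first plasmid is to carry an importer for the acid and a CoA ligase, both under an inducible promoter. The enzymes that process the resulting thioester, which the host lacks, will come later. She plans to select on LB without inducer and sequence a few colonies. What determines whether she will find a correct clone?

A sequenced colony requires both assembly and survival. Promoters leak, and LB may supply traces of acids the ligase accepts, so:

Change in trapped CoA per unit time = activation rate − release rate.

With release near zero, even slow activation could drain the small CoA pool, eliminating correct clones. Yet release need only match a trace flux. She should therefore include a thioester-consuming enzyme, however slow, in that first plasmid, despite the extra size. This mechanism is inferred from benzoate cloning and untested for her acid. Comparing recovery on defined medium and LB would help check it.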